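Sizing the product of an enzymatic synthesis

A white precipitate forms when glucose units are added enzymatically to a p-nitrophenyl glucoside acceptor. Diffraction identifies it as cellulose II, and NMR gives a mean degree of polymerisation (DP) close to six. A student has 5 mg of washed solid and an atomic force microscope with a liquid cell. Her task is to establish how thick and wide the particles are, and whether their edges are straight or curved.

Begin by cleaving a piece of mica, because the support governs the shapes she will see. Graphite seems a natural partner for an aromatic label, but on it this material looks rounded and soft, and the tip follows it badly. Mica shows rigid sheets. The heights are similar on both, so thickness gives no warning.

Suspend the solid in water at 4 mg/mL and apply 60 µL to 1 cm² of the untreated surface. After 16 hours of drying at room temperature, rinse with deionised water and blow off droplets gently with carbon dioxide. Paint a nail polish border, let it set, and add 220 µL of 50 mM sodium acetate, pH 5.0. Scan in tapping mode at low force with a soft, sharp probe.

Take several profiles across each lone sheet, ignoring overlapping piles. Since the chains stand upright, expect 0.5 nm × DP plus a little for the label.

The results describe particles dried onto mica and rewetted. What drying does is unknown, and the case for mica is mainly qualitative.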